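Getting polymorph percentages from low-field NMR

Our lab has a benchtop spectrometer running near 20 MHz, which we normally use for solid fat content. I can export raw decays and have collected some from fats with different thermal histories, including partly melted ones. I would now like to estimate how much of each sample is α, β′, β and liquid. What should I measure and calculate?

You can estimate α, liquid and the sum of β and β′, but cannot split that pair.

Avoid giving each phase a single function. Stable crystals seem too complex for one sinc, and the α Gaussian takes up the slack, sometimes inventing tens of percentage points.

Collect a combined decay, with about 100 µs of FID and then CPMG echoes covering the liquid tail. Run non-negative least squares with all shapes held constant. The α candidates, exp[−½(t/T)²], must stay between 11 and 13 µs. The β/β′ candidates are exp[−½(Bt)²]·sin(At)/(At), for A between 0.145 and 0.190 rad/µs, together with exponentials between 17 and 45 µs. Choose B once by minimising residuals on well-tempered fat. Further exponentials cover semisolid, from 50 µs to 2 ms, and liquid, from there to 1.2 s. Add up each category and express it as a percentage.

For a cross-check, fit the FID with S·exp[−½(t/T)²]·sin(At)/(At) + L·exp(−t/TL) and compute M₂ = 1/T² + A²/3. Values around 0.014–0.016 µs⁻² indicate β/β′, whereas α gives about 0.007.

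Validation beyond cocoa butter is lacking, so compare representative samples with diffraction.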